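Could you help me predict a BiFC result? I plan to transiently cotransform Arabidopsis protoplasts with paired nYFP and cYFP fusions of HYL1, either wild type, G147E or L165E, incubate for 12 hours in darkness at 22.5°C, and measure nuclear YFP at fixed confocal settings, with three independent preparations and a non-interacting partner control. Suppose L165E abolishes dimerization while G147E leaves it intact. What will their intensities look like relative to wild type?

BiFC fluorescence appears when the two YFP halves are held together long enough to fold and mature. Wild-type HYL1 is nuclear and dimerizes, so 12 hours should give clear nuclear signal, often with brighter dicing bodies. If G147E dimerizes normally, it should bring the halves together about as efficiently. L165E would depend mainly on incidental encounters. Because reassembled YFP is essentially irreversible, those encounters accumulate, and even a non-interacting pair usually gives a faint signal.

Could differences in transfection produce or hide this pattern? Uptake varies considerably between protoplasts, and brightness does depend on how much fusion protein each contains. But these plasmids differ by a single codon, so with equal amounts of similarly prepared DNA there is little reason for one to enter cells consistently less well. Variation between cells and transformations might shift a mean by tens of percent, occasionally twofold, whereas losing dimerization should typically lower it severalfold. To reverse your result, delivery would have to strongly favour L165E or penalize G147E across all three preparations. That is unlikely. The variation will widen your error bars and make a small difference between G147E and wild type uninformative, but it should leave the large contrast intact.

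Measure a few dozen nuclei per pair in each preparation, keep the wild-type signal below detector saturation, and express each mean relative to wild type from the same preparation, treating the three preparations as your replicates.

You should see G147E at roughly wild-type intensity, with both well above the negative control, and L165E much dimmer, at or near the level of the non-interacting pair.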